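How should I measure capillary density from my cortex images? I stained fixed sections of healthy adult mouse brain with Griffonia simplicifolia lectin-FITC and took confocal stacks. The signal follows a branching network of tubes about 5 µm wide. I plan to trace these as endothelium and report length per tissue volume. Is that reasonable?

Yes, go ahead. The concern with this lectin arises in rat brain arterioles dissociated with Liberase TM and trypsin, where it can mark smooth muscle and leave endothelium unlabelled. Reports on that are mixed, so anyone using such digests should check with a CD31 co-stain. You have intact mouse sections, where it is an established endothelial stain. Segment the tubes with consistent settings, exclude any isolated branched microglia, and skeletonise the network. Divide total capillary length by the imaged volume, then average the fields within each animal.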